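Skimming, I'd take a positive pull-down to mean that a mutation in an Alix fragment spares its binding to the viral protein Gag. In fact the fragment has two attachment points. The mutation can wreck one, and the proteins still come down together by the other.

Annexin A2 on endothelial cells invites a similar slip. Plasmin and a second protease, probably from serum, trim it to almost equal lengths, so a blot can look much the same with either inhibited. Neither assay distinguishes an undamaged process from one that something else is covering for.

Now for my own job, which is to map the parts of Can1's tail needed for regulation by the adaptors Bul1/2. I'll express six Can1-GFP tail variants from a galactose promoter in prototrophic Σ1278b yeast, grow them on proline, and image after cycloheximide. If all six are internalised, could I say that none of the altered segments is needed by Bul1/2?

I'd be breaking a possible contact and reading an outcome that might not depend on it alone. The tail changes match the Alix mutation, and internalisation matches the pull-down. On proline, cycloheximide internalises Can1 even without Bul1/2 and Art1, so a variant invisible to Bul1/2 could still go in, and I'd exclude the very segment I want. With annexin one can inhibit both enzymes, but here the mechanism is unknown and I wouldn't know what to block.

I need conditions in which the response requires Bul1/2. I'll grow the cells at pH 6.1 on 10 mM ammonium sulfate, with no arginine, lysine or histidine to engage Art1, then give 50 µg/mL cycloheximide for three hours. Unaltered Can1 in bul1Δ bul2Δ cells should stay at the surface as my reference. Any work that must begin on proline will use ammonium as the stimulus, in ypt6Δ cells to prevent recycling.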